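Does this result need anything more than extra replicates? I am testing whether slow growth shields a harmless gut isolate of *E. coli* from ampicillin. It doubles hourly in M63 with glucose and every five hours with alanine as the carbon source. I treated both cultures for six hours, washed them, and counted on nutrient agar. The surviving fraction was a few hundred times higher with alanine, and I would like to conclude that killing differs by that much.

It needs a different count, since replicates would repeat any plating bias. Rich agar can lose all but a few percent of fast-grown, wall-damaged survivors yet recover slow-grown ones well. The real difference might be only severalfold.

Wash samples from before and after treatment into their original volume of drug-free M63, keeping each culture's carbon source. Make replicate tenfold series in that same medium, out to wells that remain sterile. Keep them humid at the growth temperature until no more turn cloudy, allowing about six days for alanine. Read the most probable number from a table and divide treated by pretreatment values. Three series leave roughly fivefold uncertainty each way, so use ten, with independent cultures.

Alongside, plate every suspension and divide the liquid count by the agar count. Expect about one before treatment. If glucose and alanine give different ratios afterward, base your conclusion on the liquid counts. Little is known about how this loss varies between isolates, so your plates may pass, but each condition must pass separately.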